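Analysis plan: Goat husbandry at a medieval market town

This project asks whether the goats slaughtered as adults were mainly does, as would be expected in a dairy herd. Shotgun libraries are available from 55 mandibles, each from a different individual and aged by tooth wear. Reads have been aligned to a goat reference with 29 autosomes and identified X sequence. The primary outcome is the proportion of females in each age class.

Sex assignment will rest on Rx, the average of 29 ratios of X read density (reads divided by length) to each autosome's density. Its confidence limits will be Rx ± 1.96 × SD/√29.

We will derive cutoffs from the observed distribution, blind to age. Human cutoffs of 0.80 and 0.60 could selectively exclude does and hide a dairy pattern, because Rx can fall below theory regardless of preservation. Even modern sheep on Oar_v4.0 give about 0.74 for females and 0.42 for males. The corresponding working cutoffs, 0.65 and 0.50, are unvalidated for goats or ancient DNA.

After confirming two modes among identically processed libraries, we will fit k-means with k = 2 and check for a roughly twofold separation. Two cutoffs will be placed in the gap. XX will require a lower confidence limit above the higher cutoff, and XY an upper limit below the lower cutoff. Remaining specimens will be reported as undetermined.

Known-sex goats will check the calibration and identify any lone mode. Conventional cutoffs will stand if clusters lie near 1.0 and 0.5.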